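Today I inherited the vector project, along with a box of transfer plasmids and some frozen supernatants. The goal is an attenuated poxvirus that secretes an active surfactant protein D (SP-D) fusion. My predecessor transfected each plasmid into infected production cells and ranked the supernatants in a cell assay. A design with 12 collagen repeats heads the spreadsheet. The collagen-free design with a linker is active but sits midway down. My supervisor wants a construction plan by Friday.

What I need is activity per millilitre from a recombinant, and every number I have comes from plasmid. Activity is roughly concentration times potency, and concentration could change on insertion. Collagen-containing SP-D fusions can express well in this screen and badly from the genome, enough for a collagen-free one to overtake them. More transfections would not expose that.

So my plan has two viruses, started together: the leader and the collagen-free linker design. I will check that the latter still has its N-terminal peptide and coiled coil for oligomerisation.

Once both are sequenced and titred, I will infect production cells at one multiplicity and harvest simultaneously. I will titrate the harvests with the frozen samples, read the dilution factor at a fixed, unsaturated signal, and compare ratios. A reducing blot for their shared epitope should separate low yield from poor function.

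Whichever virus repeatedly gives more activity per volume goes forward, if it grows like the empty vector. I should tell my supervisor that the evidence for reversal is slim, and our fusion may keep its order.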